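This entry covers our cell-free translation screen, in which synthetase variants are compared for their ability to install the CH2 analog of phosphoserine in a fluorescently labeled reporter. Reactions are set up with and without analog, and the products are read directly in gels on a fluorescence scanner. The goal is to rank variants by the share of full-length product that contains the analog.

1. Load serine, phosphoserine and analog standards alongside the reactions, because evidence across proteins and gel systems is thin.
2. Keep the Phos-tag run short, starting at 8%, 25 mA and 100–120 minutes. Despite its pKa, the analog can run highest by far, and long runs blur it.
3. Stop once its band is distinct and compact, even with the other standards overlapping. Waiting for them risks undercounting incorporation.
4. Scan the full resolving gel to catch the high, analog-dependent band matching its standard. Rank variants by upper / (upper + lower), since yield alone can mislead.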